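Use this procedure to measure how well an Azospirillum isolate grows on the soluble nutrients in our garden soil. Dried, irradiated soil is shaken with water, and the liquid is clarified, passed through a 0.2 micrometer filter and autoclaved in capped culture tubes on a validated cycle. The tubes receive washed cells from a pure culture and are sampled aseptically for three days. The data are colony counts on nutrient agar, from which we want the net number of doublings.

1. Treat the colonies as the isolate. Doubt about their origin arises when irradiated soil itself is rewetted and incubated, because resistant residents can survive and regrow alongside the inoculant. Here the cells grow in a clear extract autoclaved inside its final tube, so no soil organisms are carried into the culture. Additional sterilization and strain-specific identification are unnecessary.
2. Plate a sample from each replicate tube immediately after inoculation. This gives a measured starting count, N0, which is more reliable than an estimate from the density of the stock.
3. Keep the usual medium blank beside the cultures. As in any broth experiment, it helps reveal contamination introduced during handling.
4. Continue sampling until the counts level off, using plates with roughly 30 to 300 colonies. Sparse plates are imprecise, while crowded plates undercount.
5. Convert the counts to colony-forming units per milliliter and calculate log2(N/N0), where N is the final count. Report the mean and spread across tubes. No correction for soil survivors is needed, because the preparation has eliminated them.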